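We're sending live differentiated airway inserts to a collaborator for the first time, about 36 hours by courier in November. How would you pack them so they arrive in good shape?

I'd ship them at room temperature with the apical side dry and the bases set in agarose made up in medium, which feeds the cells without sloshing.

Melt sterile 2% low-melting-point agarose, cool it to about 40°C and mix it with warm medium to give 0.5 to 1%. Wash off apical mucus with warm PBS. For 6.5 mm inserts, put about 0.5 to 0.7 mL in each well of a 24-well plate and seat the inserts while it is still liquid at 37°C, tilting them in so that no bubbles sit under the membrane. Include 10 to 25 mM HEPES, since there will be no CO2 supply.

Once it has set, put sterile gauze under the lid to hold the inserts down, seal with Parafilm, tape the lid and bag the plate with absorbent material. Cold is the main November risk, so use a thick insulated box with room-temperature phase-change packs on all sides and a temperature logger. Plenty of room-temperature gel packs will do in mild weather. A powered 37°C shipper is worth considering if hard frost or long delays are likely.

Send on a Monday or Tuesday, avoid holiday weeks, and mark the box to stay upright and not be frozen. Check the shipping classification for human cells with your safety office, and finish any transfer agreement and customs paperwork beforehand.

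On arrival, your collaborator should lift the inserts out, gently remove any clinging agarose and put them over warm medium in the incubator. They should wash the apical surface and feed the next day, then allow two to three days before experiments. Send some of your own medium so the cells don't face a change of recipe too.

Record TEER and a short video of ciliary beating before packing, so they can judge recovery, and keep a few matched inserts at home. If you can, send two or three spares as a trial first.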